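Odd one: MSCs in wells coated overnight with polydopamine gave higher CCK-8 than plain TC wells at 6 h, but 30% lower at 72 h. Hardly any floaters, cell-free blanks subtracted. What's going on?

My best bet is that the MSCs attach faster on polydopamine and then divide more slowly, leaving fewer cells with normal activity per cell. Results differ between labs and CCK-8 measures metabolism, so confirm that with a count.

1. The coating is probably slowing growth. Contact with a heavy polydopamine film can slow division without killing cells, so the early lead reverses over 24 to 72 hours. Washing alone is unlikely to fix that. Coat for 1 to 2 hours with fresh dopamine at 0.5 to 1 mg/mL, wash thoroughly and soak overnight in medium, then discard it.

2. The signal per cell may be lower. Metabolism can differ between surfaces, and the film may retain some dye, neither of which a blank corrects. To check for dye loss, incubate already developed CCK-8 medium in coated and plain cell-free wells, then read it in a clean plate.

3. The coated wells may have plateaued earlier. If they look confluent by 72 hours, seed at 3,000 to 5,000 cells/cm².

To separate these, run CCK-8 at 6, 24 and 72 hours, reading transferred supernatant, then fix those same wells and count DAPI-stained nuclei. Equal counts at 72 hours point to metabolism or the assay, so report counts instead. Fewer nuclei with room to spare mean a real growth difference, and EdU labelling will confirm slower division.

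Include the shorter coating on that plate. If it still lags, add collagen or fibronectin on top, as serum in the medium is no substitute.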